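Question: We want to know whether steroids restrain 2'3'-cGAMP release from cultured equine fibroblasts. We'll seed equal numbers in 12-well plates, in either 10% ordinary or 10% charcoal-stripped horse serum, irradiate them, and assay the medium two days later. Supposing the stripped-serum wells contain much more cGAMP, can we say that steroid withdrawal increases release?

Best answer: You're treating two materials as differing only in what a treatment was intended to take out. Other things can go too, including an enzyme's activity, even when total protein barely changes.

What you measure is release minus breakdown. If stripping reduces breakdown by the serum, equal release will give higher readings, and steroids will get the credit.

With fetal bovine serum, a stripped product can lack the usual cGAMP hydrolysis, leaving most added cGAMP intact overnight unless cells bring active ENPP1. The cause is unknown, so for horse serum this is only a suspicion. Spike both media with 100 ng/mL, without cells, and compare recovery after 20 hours. Dilute as for time zero, with less diluted samples alongside. If recoveries differ, your comparison can't isolate release. In that case, use one stripped lot throughout, and add back either steroid or vehicle.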